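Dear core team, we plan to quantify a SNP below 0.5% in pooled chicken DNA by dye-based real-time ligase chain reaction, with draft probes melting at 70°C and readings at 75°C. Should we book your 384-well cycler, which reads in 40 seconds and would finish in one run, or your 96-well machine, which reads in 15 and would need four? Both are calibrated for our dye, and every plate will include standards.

Splitting samples across runs often worries people, but your standards will let you compare plates.

The machines also differ in how long they keep a live reaction waiting for the optics. An enzyme can spend that wait making spurious product, which cycling then amplifies, so scanning speed becomes part of the chemistry.

Your ligase probably continues joining momentarily bound probes at 75°C, although that exceeds their melting temperature. The slower scan would then advance the wild-type signal and leave your rarest alleles unmeasurable. Evidence is limited, but as little as ten extra seconds can worsen detection and quantification limits around threefold.

We recommend the 96-well machine, with the read held to 15 seconds provided that the traces are reliable. Please also shorten one probe on each strand to melt at 65–67°C. Before sending the pools, send frequency standards and about 25 wild-type samples, so that we can measure both limits at exactly that timing.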